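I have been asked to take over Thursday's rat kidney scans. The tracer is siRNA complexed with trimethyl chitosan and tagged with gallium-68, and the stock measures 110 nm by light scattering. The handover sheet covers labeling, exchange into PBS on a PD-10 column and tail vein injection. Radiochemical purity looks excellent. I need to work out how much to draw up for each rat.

That 110 nm predates the column, and desalting into PBS can itself clump these complexes into micron-sized pieces that could stick in the lungs. Purity won't reveal them. I'll push the pooled fractions through a sterile 0.22 µm PVDF filter, budgeting to lose about a fifth. Then I'll assay what comes through and draw up dose per kilogram × rat mass ÷ filtrate concentration. My carrier may behave differently, so I'll first check recovery using nonradioactive gallium and look for one size peak with polydispersity below about 0.3.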